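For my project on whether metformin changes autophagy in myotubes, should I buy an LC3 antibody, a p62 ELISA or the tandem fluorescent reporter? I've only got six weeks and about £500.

Buy the LC3B antibody, assuming you have Western blotting available. It should cost roughly £300 to £400, leaving enough for chloroquine or a little bafilomycin. An ELISA would swallow the budget, and p62 alone is ambiguous because its transcription also changes. The reporter is better for imaging autophagosome maturation, but myotubes transfect poorly, so I'd only choose it if a labmate already has a working line or virus.

1. Order now and start the cells, since differentiation takes five to seven days. Stagger three independent cultures.
2. Treat with vehicle or metformin, starting at 0.5 and 2 mM for 24 hours. These are common culture doses, although well above patient plasma levels. Include two to four hours of starvation as a positive control.
3. Run every condition with and without 100 nM bafilomycin or 50 µM chloroquine for the last three hours.
4. Use a 15% gel and 0.2 µm PVDF, and normalise LC3-II to total protein.
5. Compare how much LC3-II the blocker adds in each condition. A larger increase with metformin indicates greater flux.

Allow two weeks for a pilot, three for repeats and one for slippage. Keep feeding times identical, because fresh medium suppresses autophagy. If you can, borrow some phospho-ACC or phospho-AMPK antibody, as showing that the metformin worked makes even a negative result reportable.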